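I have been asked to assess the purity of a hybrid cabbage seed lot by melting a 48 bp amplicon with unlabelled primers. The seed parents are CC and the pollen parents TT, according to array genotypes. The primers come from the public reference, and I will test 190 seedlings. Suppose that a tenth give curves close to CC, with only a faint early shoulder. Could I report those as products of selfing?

I would be declaring one component of a mixture absent after copying it. Whatever copies badly looks rare, however much was there at the start. Droplet sequencing of gene-edited cells can undercount long deletions in that fashion, possibly because the shortened products are poorly recovered, and cells get the wrong genotype.

My vulnerable component is the paternal chromosome. The array calls don't tell me its sequence along both primers. If some pollen parents carry a variant there, their offspring could yield too little T product, and hence fewer of the mixed duplexes that melt early. I might condemn good seed. A true CC shouldn't have that shoulder anyway.

So I couldn't report selfing yet. A mismatch even at a primer's 5' end can make a heterozygote resemble the well-matched homozygote, probably through unequal amplification, and a second heterozygote shape is the warning.

I'll repeat any such samples, then sequence about 500 bp from outside primers in an odd seedling, a clear hybrid and a CC parent. I'll include apparent CC seedlings too, since complete dropout would look normal. If the primer sites differ, I'll rescore the lot with another validated marker.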